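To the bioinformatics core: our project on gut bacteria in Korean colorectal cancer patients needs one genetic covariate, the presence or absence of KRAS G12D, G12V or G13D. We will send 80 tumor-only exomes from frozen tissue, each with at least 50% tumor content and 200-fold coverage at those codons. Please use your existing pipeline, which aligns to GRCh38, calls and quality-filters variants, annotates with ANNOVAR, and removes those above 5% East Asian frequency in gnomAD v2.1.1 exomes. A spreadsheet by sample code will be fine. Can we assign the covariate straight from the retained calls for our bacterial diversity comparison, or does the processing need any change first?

I need to know whether a true KRAS mutation could vanish on its way through this pipeline, or a false one survive. With no matched normal, my first thought is germline contamination of the calls. That would matter for mutation burden, but G12D, G12V and G13D are established somatic drivers, and an inherited allele is not a realistic explanation for finding one in an adult colorectal tumor.

Could the population filter remove them? Cancer hotspots can appear in gnomAD through clonal blood mutations, so excluding everything listed there would worry me. Here the cutoff is 5% in East Asians, orders of magnitude above any plausible frequency for these alleles. Imperfect representation of Koreans cannot close that gap. I also notice that gnomAD v2.1.1 was built on GRCh37, but ANNOVAR has a standard lifted-over version for GRCh38, and KRAS exon 2 is not a troublesome region between builds.

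Then I consider sensitivity. At 50% tumor content, a clonal heterozygous mutation in a diploid region should occupy about a quarter of the reads, or roughly 50 of 200. Even a severalfold dilution leaves a readily callable signal. A very small subclone could be missed, but that hardly undermines an ordinary mutation-status covariate. Frozen tissue avoids the formalin damage that could mimic the two aspartate substitutions, and the stated coverage means an absent call is informative. Tumors with other KRAS mutations will count as negative, which matches the covariate as defined.

I am confident the covariate can be assigned straight from the retained calls, with no change to processing. Score each sample as present if it carries KRAS G12D, G12V or G13D and absent otherwise, and use that spreadsheet for the diversity comparison.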